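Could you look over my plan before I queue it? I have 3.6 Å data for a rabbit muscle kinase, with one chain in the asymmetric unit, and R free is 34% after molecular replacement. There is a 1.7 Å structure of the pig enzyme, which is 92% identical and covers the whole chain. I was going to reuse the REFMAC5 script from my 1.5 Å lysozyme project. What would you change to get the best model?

At 3.6 Å, that script's hydrogen setting needs checking. Set MAKE HYDROGEN NO. Riding hydrogens look free, having no parameters of their own, but beyond 3 Å they tend to push R free up by roughly half a point. A paired run will check this for your version. Use automatic X-ray weighting, since fixing it low seldom helps.

Run 40 cycles with ProSMART restraints from the pig enzyme and no jelly-body. Follow with 20 separate cycles using jelly-body alone, at sigma 0.01, so the model can relax into your data.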